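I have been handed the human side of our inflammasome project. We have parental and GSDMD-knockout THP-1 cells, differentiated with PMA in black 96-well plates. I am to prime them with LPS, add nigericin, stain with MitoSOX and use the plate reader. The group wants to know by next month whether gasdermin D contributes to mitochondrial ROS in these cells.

What will be left in the wells when I read them? Parental cells will rupture, while knockouts should last longer. The reader reports roughly retained cells times signal per cell, so losing half the parental cells would cancel a twofold difference. I could wrongly conclude that GSDMD does nothing.

Reading very early might miss the response, and selecting dye-excluding cells would discard those with open pores. I need glycine, which suppresses rupture while leaving GSDMD pores active.

1. I will plate both lines unstimulated and stimulated, each with and without 5 mM glycine. It goes in one hour before nigericin and stays in every stain, wash and reading buffer.
2. Before staining, I will measure supernatant lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). This is my essential check: glycine must bring parental release down to about the knockout level. SYTOX cannot tell me that, because it enters through pores.
3. I will load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read at 510/580 nm. Six hours is a general starting endpoint, but nigericin acts fast, so I will shorten the exposure or lower the dose if LDH stays unequal.
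4. I will subtract blanks, divide by the unstimulated signal for the same line and glycine condition, and test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.
5. I will check that cell counts match, that glycine leaves baseline fluorescence alone, and that 20 µM MitoTEMPO, given an hour before stimulation, reduces the response. I will also image for misleading nuclear staining.

A parental excess that emerges with glycine would support a GSDMD contribution, whether direct or through plasma membrane pores. Equal signals with matched lysis would argue against a large one at that time. The evidence for this approach is limited and comes from infected mouse macrophages, so I will pilot the LDH check first. Glycine will not fix detachment or apoptosis.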